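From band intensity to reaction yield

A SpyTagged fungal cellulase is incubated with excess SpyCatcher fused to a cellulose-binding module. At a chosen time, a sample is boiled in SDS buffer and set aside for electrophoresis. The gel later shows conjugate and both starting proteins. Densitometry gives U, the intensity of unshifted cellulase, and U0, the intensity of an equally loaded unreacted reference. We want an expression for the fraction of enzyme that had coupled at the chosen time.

Run the gel immediately after five minutes at 95 °C in SDS buffer, and only then take 1 − U/U0 as the timed yield. The reason follows from counting molecules.

Let f be the fraction coupled at sampling, leaving 1 − f free. Boiling may not permanently inactivate SpyCatcher, possibly because some refolds. Let g be the fraction of the remaining cellulase that couples before electrophoresis separates the partners. With linear staining,

U/U0 = (1 − f)(1 − g),

so the apparent yield is

1 − U/U0 = f + g(1 − f).

Because the bond is irreversible, g cannot be negative, and a stored sample gives an upper bound on f. The error vanishes if coupling was complete or no free SpyCatcher remained, and neither holds here. One lane cannot separate f from g, however sharp its bands. Evidence about g is sparse, and its dependence on time and temperature is unknown, so we minimise it by loading at once.

To justify storage, show that fresh and stored aliquots of an incomplete reaction agree within replicate variation, and that separately denatured partners, mixed and stored identically, form negligible conjugate.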